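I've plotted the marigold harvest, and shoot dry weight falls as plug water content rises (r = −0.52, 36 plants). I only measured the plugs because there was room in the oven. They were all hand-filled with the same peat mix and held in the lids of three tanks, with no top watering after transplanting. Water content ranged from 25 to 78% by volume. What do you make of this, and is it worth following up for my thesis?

Yes, it deserves one small experiment. My best bet is that the wettest plugs were short of air, as peat at 78% water has little to spare. The relationship accounts for about 27% of the variation, enough to blur treatment effects. Uneven packing, height above the solution or aerator spray could explain the moisture range. So could roots clinging together under some plugs and wicking solution across a short air gap.

First replot by tank, because tank differences alone could produce the correlation. Causation could also run backwards, with bigger plants drying their plugs faster.

To settle it, fill plugs with equal weights of peat and randomly assign matched seedlings to plugs touching the solution or raised 2 to 3 cm once rooted, with six of each per tank. Check under the raised plugs without lifting them, and separate any wet root bundles or widen the gap, otherwise both groups may stay wet. Measure moisture and shoot weight at harvest. If the wet group is smaller, you have a thesis result and a better method.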